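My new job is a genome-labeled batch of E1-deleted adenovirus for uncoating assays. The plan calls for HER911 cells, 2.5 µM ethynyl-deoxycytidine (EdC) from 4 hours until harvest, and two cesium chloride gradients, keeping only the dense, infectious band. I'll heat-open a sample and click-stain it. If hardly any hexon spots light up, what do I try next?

Everyone would suggest empty capsids, but those float above the band I'm keeping. I'm more struck that nothing in the plan verifies the passage from medium to DNA. Adding a precursor only offers it to the cell. Its enzymes may decline, and synthesis then carries on with natural material.

So I could have full, infectious, unmarked particles. With HER911 that's the expected outcome, since EdC doesn't usefully label adenoviral DNA there or in HEK293, probably for want of a kinase that takes it efficiently. Hotter opening or more copper would just use up the batch.

My next move, and better my first, is 5-vinyl-2′-deoxyuridine (VdU). I must order acridine orange–6-methyl-tetrazine with it, because that probe intercalates and reveals VdU that regular tetrazine dyes miss. I'll titrate VdU up to 50 µM on HER911 coverslips, look for signal over viral DNA-binding protein, and compare infectious yield with unlabeled cultures. Then I'll label the batch from 4 hours to harvest. Fixed, unheated particles will get fresh 50 µM probe for 4 hours at 37°C, and I'll count the hexon spots that outshine identically stained unlabeled particles.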